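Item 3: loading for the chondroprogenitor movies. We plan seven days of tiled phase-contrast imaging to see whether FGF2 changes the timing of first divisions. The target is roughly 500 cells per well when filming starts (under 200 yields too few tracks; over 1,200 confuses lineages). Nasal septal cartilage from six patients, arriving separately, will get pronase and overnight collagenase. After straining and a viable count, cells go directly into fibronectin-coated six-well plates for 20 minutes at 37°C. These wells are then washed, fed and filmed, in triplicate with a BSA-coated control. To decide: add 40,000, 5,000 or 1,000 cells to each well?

The number loaded and the number filmed are separated by a selective wash. Twenty minutes on fibronectin retains only rapidly adhering cells, so the right input depends on that fraction. Loading 40,000 gives a usable 200 to 1,200 cells if 0.5 to 3% remain. Loading 5,000 works at 4 to 24%, and loading 1,000 requires at least 20%.

It is tempting to assume that progenitors make up about one cell in a hundred and choose 40,000. However, the fraction that eventually forms colonies is different from the fraction that sticks. Ordinary chondrocytes also carry fibronectin receptors, and the camera sees every attached cell whether or not it divides. Retention of 10% would leave 4,000 cells and confuse the lineages. Yet choosing 5,000 would leave only 50 if retention really were 1%.

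Straining and viable counting remove clumps and dead cells as major sources of input error, but neither measures adhesion. The BSA well reports nonspecific attachment without correcting the density. Comparing FGF2 with untreated cells from the same patient balances donor differences, provided treatment starts after washing, but both conditions could still fall outside the trackable range.

Calibrating on the first patient would help, although later samples will differ in donor, matrix and the condition of their receptors after digestion. Because they arrive separately and are plated directly, a wrong guess risks losing a patient's fresh cells. By comparison, three fibronectin wells and one BSA well at all three loadings require only 184,000 cells per condition and a few extra plates, with no extra filming.

Item 3 should therefore specify all three loadings for the first patient, with attached cells counted immediately after washing and only the set nearest 500 within the usable range filmed. If none qualifies, load fresh wells at once from the remaining suspension using the measured retention. Later patients should receive that calibrated input, bracketed threefold on either side and selected by the same count.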